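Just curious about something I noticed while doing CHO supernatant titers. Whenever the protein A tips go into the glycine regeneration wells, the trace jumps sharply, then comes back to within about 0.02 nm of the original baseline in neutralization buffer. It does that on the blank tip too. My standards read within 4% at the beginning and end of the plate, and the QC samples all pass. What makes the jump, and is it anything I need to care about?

That jump is normal, and you don't need to do anything about it. Moving into acidic glycine changes the pH, ionic strength and refractive index around the tip. The protein coating changes its charge and hydration, and the instrument reads the resulting change in optical thickness as a shift, which reverses in neutral buffer. Your blank tip has the same coating, so it jumps too. On sample tips, antibody release is superimposed on that shift.

A return to within 0.02 nm, standards within 4% across the plate and passing QCs show that regeneration is working. Titer is calculated from the sample binding step, so the jump never enters the result. Keep the method as it is, and only revisit regeneration or replace the tips if your end-of-plate standards start trending low.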